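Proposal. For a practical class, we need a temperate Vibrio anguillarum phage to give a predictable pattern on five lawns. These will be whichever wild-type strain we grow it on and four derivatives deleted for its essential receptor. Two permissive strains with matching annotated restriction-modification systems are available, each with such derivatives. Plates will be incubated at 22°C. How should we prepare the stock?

Review. Leaving a reagent's source open would often trouble me, because the conditions of production can carry through into a standardised test. With these phages, the last host can shift spot-test range severalfold, regardless of identical genomes, CsCl purification or matching defence genes. The suspected explanation is methylation that shields incoming DNA from restriction.

For that to turn a negative lawn positive, however, the phage has to get in. Your four resistant strains lack the receptor, so a stock from either source will fail to attach, while your positive lawn is the very strain that produced it.

One ordinary preparation will do. Grow a purified plaque on whichever strain is more convenient, filter and titre the lysate, and spot it as usual. Expect a zone on the parent and none on the deletion strains.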